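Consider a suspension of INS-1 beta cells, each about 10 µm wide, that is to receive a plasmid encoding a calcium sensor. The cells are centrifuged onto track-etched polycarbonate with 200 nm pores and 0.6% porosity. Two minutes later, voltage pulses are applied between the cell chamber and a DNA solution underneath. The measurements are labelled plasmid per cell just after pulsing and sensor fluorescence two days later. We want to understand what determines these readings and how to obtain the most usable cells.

Begin with geometry. Dividing the open area beneath a cell by the area of one pore gives pores per cell = porosity fraction × (cell diameter / pore diameter)². Here that is 0.006 × 50², or 15. Lower porosity leaves more cells unreached, while widening pores to 300 nm costs survival.

Now follow the current. On leaving a pore, it can escape through the gap under the cell. In a simple model, the fraction of local voltage acting on the cell is seal resistance / (seal resistance + pore resistance). A loose contact makes this fraction small, however many pores are covered.

Centrifugation supplies position, but closing the gap probably requires adhesion, and only two minutes are available. Surface chemistry therefore still matters. Bare, PVP-coated and fibronectin-coated polycarbonate all deliver very little on this timescale, whereas alumina delivers dramatically more. Narrower pores do not account for the gain. Sealing remains an inference from slower cell spreading, and the fibronectin evidence is sparse and does not cover hours of culture.

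The procedure follows from this. Deposit about 12 nm of alumina by atomic layer deposition at 90 °C, leaving pores of 200 − 2 × 12 = 176 nm. Spin about 2,700 cells/mm² at 200g for one minute. Place the membrane on 0.2 mg/ml labelled plasmid in water and, across electrodes 0.5 mm apart, apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz.

Measure the label immediately, testing other surfaces against alumina at the same delay. Look for clumping before adding voltage. For further uptake, use alumina nanostraws on an alumina floor.

Lastly, usable cells equal remaining cells × expressing fraction. Reseed a known number and measure both at 48 hours, with untreated and plasmid-free pulsed controls, since viability staining overlooks detached cells. If numbers drop, test less plasmid, remembering that cells over few pores may then go untransfected.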